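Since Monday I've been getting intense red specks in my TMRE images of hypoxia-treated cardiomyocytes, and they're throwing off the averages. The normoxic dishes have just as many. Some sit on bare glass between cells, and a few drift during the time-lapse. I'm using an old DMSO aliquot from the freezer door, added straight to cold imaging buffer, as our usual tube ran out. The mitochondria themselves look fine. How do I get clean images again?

Those specks are almost certainly precipitated TMRE, since they sit on bare glass, drift and appear in both conditions. DMSO absorbs water with repeated thawing, and adding that stock to cold buffer encourages aggregates.

1. Discard the aliquot and make a fresh 1 mM stock in anhydrous DMSO. Store single-use aliquots dark and dry at -20°C, away from the door.
2. Let an aliquot reach room temperature before opening, then make a 10 to 100 µM intermediate in DMSO.
3. Dilute into 37°C buffer while mixing, to your usual concentration (typically 10 to 50 nM), keeping DMSO at or below 0.1%.
4. Load for 20 to 30 minutes and keep the same dye concentration present during imaging.

Before using cells, image three cell-free dishes containing buffer alone, the old preparation and the new one. Specks only in the old preparation confirm the cause. If buffer alone has them, replace or filter it and try new dishes. If you can't get fresh dye yet, warm the old stock, spin it at top speed for five minutes and use the supernatant, though its concentration will be uncertain.

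You can probably rescue this week's images by masking specks with one size and intensity rule across all groups. Compare only within each session, because precipitation will have lowered the free dye concentration.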